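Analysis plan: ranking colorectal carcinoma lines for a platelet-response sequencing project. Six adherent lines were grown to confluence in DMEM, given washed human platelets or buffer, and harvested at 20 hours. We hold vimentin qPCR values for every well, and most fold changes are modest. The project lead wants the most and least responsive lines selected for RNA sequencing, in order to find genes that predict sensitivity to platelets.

Selection will wait until the assay is optimized, because the present ranking may partly reflect the medium. DMEM's 1.8 mM calcium can blunt induction, probably by letting platelets activate before reaching the cells.

1. Each line will receive fresh medium, then 0, 1, 1.5, 2, 2.5 or 3.5 mM EGTA immediately before platelets (2 × 10⁷/mL), buffer or TGF-β (20 ng/mL).
2. At 18–20 hours, we will rinse off platelets and measure vimentin against buffer wells with matching EGTA.
3. We will adopt the concentration giving the greatest platelet induction without altering baseline, attachment or the TGF-β response. Approximately 2 mM, which matches the calcium, is the leading candidate. Exceeding 3 mM risks losing nearly all induction.
4. We will report baseline, induced level and fold change together, since a line already rich in vimentin can look insensitive. The gain from EGTA will be calculated separately as fold induction with it divided by fold induction without it.

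Support for chelation is limited and its mechanism is inferred, so our zero-EGTA wells will determine whether it helps. Only then will we choose lines for sequencing.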